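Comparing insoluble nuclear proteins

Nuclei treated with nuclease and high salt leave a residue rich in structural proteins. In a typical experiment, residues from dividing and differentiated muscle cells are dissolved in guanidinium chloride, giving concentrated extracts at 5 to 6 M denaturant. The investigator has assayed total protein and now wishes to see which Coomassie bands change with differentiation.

Dilute every extract to 3 M guanidinium and load it directly, after boiling with a quarter volume of 5× Laemmli buffer. Apply 80 V until a deposit forms in the wells and the dye front is inside the stacking gel. Only then, with the supply off, rinse the wells and renew the running buffer before resuming. Guanidinium precipitates the detergent, and an ordinary run leaves this deposit and excess salt to disturb separation. Sufficient protein nevertheless enters the gel, making prior cleanup usually unnecessary. Validation is sparse, so compare a protein standard with and without the salt.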